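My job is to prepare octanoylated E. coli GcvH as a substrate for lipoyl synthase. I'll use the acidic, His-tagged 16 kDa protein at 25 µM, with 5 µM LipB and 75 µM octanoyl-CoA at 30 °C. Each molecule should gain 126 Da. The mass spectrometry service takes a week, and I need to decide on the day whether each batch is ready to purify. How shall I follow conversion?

Running out of donor is the obvious fear, but I have a threefold excess. The less obvious risk is choosing a readout by asking whether it can resolve so slight a difference in mass. For an SDS gel, that question only makes sense if mass governs migration, and with small acidic proteins, which bind the detergent weakly, it often predicts migration badly.

For GcvH I would calculate a change below 1%, reject the gel, and either wait a week or purify batches blind.

What I need is a fact that no calculation supplies: octanoyl-GcvH travels noticeably faster than apo-GcvH on ordinary 12% SDS-PAGE. The explanation is unsettled, but the separation is better than on a 12% native gel.

I'll quench aliquots at zero, 30 and 120 minutes in SDS loading buffer, to 1× final. A mixture of the first and last must give two clean bands before I trust the run, and I'll include a no-enzyme control. Intact mass can confirm the finished material later. On the day, I'll start purifying once the upper band has given way to the lower one, which is my product.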